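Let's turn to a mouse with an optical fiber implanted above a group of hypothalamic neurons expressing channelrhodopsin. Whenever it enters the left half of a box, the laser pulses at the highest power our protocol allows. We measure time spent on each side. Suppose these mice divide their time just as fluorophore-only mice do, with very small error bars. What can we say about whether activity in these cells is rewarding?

Notice that every mouse received the same laser power, the maximum. You might think that gave the cells their best chance. But an activation effect can fade as power rises, or even cross from approach to avoidance. Adding mice would only sharpen one point on an unknown curve.

So hold the pulse pattern fixed and test a hundredth, a twentieth and a fifth of that power alongside the original, with fluorophore-only mice at each. Plot the difference between groups against power. We don't know how often bright light hides effects, so until you've looked, call this result inconclusive.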